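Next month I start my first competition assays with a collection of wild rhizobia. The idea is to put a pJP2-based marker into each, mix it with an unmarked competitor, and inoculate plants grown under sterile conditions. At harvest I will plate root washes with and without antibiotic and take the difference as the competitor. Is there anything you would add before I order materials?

Add plants inoculated with each marked strain alone. Some wild rhizobia readily drop pJP2 despite its stabilising genes, so your subtraction would hand their cells to the competitor. Sparse evidence suggests about one isolate in four, so check all of yours. At harvest, plate these controls nonselectively and test at least 100 colonies for resistance. Nearly complete retention needs no adjustment. Otherwise, use strain-specific PCR to identify sensitive colonies from the mixtures. As a rougher fallback, divide each resistant count by that strain's retained fraction on plants before taking the difference.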